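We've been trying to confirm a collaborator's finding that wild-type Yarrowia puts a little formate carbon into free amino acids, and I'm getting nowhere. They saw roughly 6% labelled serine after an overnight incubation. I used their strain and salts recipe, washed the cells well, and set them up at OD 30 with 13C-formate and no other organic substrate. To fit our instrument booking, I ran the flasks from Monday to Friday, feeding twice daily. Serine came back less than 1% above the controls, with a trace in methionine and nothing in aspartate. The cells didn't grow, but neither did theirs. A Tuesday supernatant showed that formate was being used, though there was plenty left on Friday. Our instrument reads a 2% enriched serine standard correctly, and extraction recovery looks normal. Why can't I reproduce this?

The likeliest reason is that you measured after four days and they measured after one night. Without a growth substrate, Yarrowia is living largely on its reserves even with regular feeding, since oxidising formate yields only one NADH. Early on, it has the glycine, ATP and reducing power to put formate carbon into serine through the folate pathway. As starvation continues, that activity probably fades while protein breakdown releases unlabelled amino acids. Free serine turns over quickly, so you could have had 6% on Tuesday and lost it by Friday. Friday's leftover formate would fit slowing consumption, but compare it with the total you added.

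The second candidate is your feeding. Repeated additions can build up formate and salt, and consuming sodium formate raises the pH, so the cells may have been damaged by Friday. The third is oxygen limitation at OD 30, if your flasks were fuller or shaken more slowly than theirs. Your standard and recovery checks make the measurement an unlikely culprit.

I'd repeat their exact overnight protocol, matching the formate dose, preculture medium and growth phase at harvest, since the preculture determines the reserves. Use triplicate baffled flasks filled to about a tenth of their volume, with matched unlabelled formate controls. Sample at 0, 2, 6, 16 and 24 hours, including their exact endpoint, and run a parallel set to 96 hours on your feeding schedule. Record pH and viable counts as you go, and residual formate at each feed. If consumption per hour drops sharply, take a sample then. The booking needn't dictate the incubation, because you can filter and extract immediately, then keep dried extracts at minus 80 °C until Friday.

An early peak followed by a decline would reconcile the two results. If pH drifts or viability collapses, strengthen the buffer and replace only the formate consumed. If even the overnight samples are negative, add 1 mM glycine to a separate flask to test for a shortage of acceptor. After that, swap extracts with your collaborator and compare calculations, particularly whether their 6% means M+1 serine or average carbon enrichment, and whether natural abundance was subtracted.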